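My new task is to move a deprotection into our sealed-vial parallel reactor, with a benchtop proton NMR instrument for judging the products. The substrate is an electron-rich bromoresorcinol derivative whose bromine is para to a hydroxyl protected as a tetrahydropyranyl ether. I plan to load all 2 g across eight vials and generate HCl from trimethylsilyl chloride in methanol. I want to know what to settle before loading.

A quick NMR reading could count chlorophenol as bromophenol, since their splitting matches. Methanolic HCl partly debrominates and chlorinates a bromoaminocatechol ether with bromine para to its methoxymethyl-protected hydroxyl; whether my ring follows suit is unsettled.

I will treat and work up a few milligrams first, comparing crude product with starting material by liquid chromatography–mass spectrometry. Measured from the deprotected product's ⁷⁹Br ion, debromination appears 78 units lower without the isotope pair, and chlorination 44 lower with a 3:1 pair. If either appears, I will try acetyl bromide in methanol and recheck. If conversion is complete without them, I will keep HCl.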